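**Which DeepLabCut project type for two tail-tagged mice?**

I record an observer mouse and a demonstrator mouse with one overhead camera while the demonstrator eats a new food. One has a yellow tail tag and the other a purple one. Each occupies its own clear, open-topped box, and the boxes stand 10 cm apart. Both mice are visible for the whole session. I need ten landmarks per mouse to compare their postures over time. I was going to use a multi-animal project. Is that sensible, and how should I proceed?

Most people would start with a multi-animal project, and for your recordings that is a sound choice.

That mode runs into trouble when animals touch or overlap. It has to group detected points into bodies and link those bodies across frames, and in a tangle it drops points and swaps identities, even with much more labeling. For a fixed, distinguishable group in that situation, a single-animal project with separate body parts for each individual can recover more correct points.

Your mice, however, are in separate boxes 10 cm apart. Seen from above, their bodies never overlap, so grouping and linking should be easy, and you would gain little by changing modes. Go ahead as planned:

1. Create the project with `multianimal=True`.
2. List two individuals and your ten landmarks in the configuration file, and define the skeleton.
3. Extract frames from several sessions, covering eating, grooming, rearing and walking. Reserve some whole videos for testing.
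4. Label both mice in each frame, keeping the assignment of individuals consistent.
5. Create the training set, train the network and evaluate it.
6. Analyze the videos and stitch the tracklets into two tracks. Assign each track to observer or demonstrator by the box it occupies.
7. Hand-label frames from the reserved videos. Choose a distance tolerance small enough for the posture differences you care about, and count a point as correct if it falls within that distance with the right mouse and landmark. Divide by all hand-labeled points, so that missing predictions count against you.
8. Watch a labeled video, and flag sudden jumps or implausible body lengths. If a particular posture is tracked poorly, label more examples of it and retrain.

Once accuracy on the reserved videos meets your needs, export the coordinates and run your posture comparison.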